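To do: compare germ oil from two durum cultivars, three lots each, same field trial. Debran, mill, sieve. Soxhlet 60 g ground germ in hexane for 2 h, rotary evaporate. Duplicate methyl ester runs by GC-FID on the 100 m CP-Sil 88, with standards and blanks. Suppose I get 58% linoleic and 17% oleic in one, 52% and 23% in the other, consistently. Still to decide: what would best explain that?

Let's put the sums up first: 58 plus 17 is 75, and so is 52 plus 23. We have a six-point exchange between oleic acid and the linoleic acid made directly from it.

Could extraction do that? At roughly 10% oil, 60 g of germ gives us about 6 g, including 3.5 g of linoleic. To drop from 58% to 52% by oxidation, we would have to destroy about 0.75 g, over a fifth of it, in just one cultivar. Even then, oleic would only rise to about 19%. Two hours near 69°C in hexane, with the germ's tocopherols present, should destroy far less. Incomplete extraction is no better an explanation, because both acids sit in the same readily soluble triglycerides. If we left a fifth of the oil behind, that residue would need to differ from the recovered oil by about 30 points to bias us by six.

Could one cultivar mill differently and carry more bran or endosperm into the germ fraction? It could, but those tissues contain less oil, and theirs is also rich in linoleic. If they supplied a fifth of the oil and differed by five points, we would move only one point. Chromatography offers little room for error either, since this column separates the two esters comfortably.

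Our best explanation is therefore a real cultivar difference in oleate desaturation during seed development, most plausibly greater Δ12 desaturase (FAD2) activity in the 58% linoleic cultivar. The shared trial and agreement across lots favour genotype, although different flowering dates could contribute through grain-filling temperature. We can run the comparison as planned and report linoleic-to-oleic ratios of about 3.4 and 2.3, with the enzyme explanation stated as an inference.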